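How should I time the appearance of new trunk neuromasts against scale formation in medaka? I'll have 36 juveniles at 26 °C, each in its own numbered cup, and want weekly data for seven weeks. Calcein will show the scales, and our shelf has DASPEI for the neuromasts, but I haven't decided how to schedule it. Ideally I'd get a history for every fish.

Best answer: Most people would worry about mixing up individuals, but your numbered cups settle that.

Think instead about what a history requires, which is labelling one animal again and again. If earlier labelling affects later labelling, detection changes as the animal ages, and that change gets recorded as development. Here, missed neuromasts would seem to arrive late, and you might wrongly put the scales first.

In sticklebacks, repeated DASPEI is reported to make neuromast staining unreliable, whereas calcein can be given weekly. Nobody knows why, and other labs' results are mixed, so for medaka this is only a suspicion.

I'd borrow the stickleback design. Follow eight fish with calcein alone, and take four fresh fish each week for calcein and then, a day or two later, their only DASPEI bath. Retire those after imaging. The stickleback doses, 0.2% calcein for 10 minutes and 0.025% DASPEI for 15, are starting points. Before attempting individual neuromast histories, check weekly stained medaka against stage-matched siblings stained for the first time, across all seven weeks. Their counts should agree if repetition is harmless.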